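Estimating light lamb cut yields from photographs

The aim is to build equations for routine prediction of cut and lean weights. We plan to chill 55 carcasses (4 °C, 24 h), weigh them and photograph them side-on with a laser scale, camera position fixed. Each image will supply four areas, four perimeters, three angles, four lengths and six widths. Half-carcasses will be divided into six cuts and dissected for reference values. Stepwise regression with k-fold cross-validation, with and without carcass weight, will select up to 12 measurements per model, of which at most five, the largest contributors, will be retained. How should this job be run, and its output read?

I have 21 image measurements and only 55 carcasses, so my first question is whether cutting each model to five predictors loses anything useful. For that to matter, the discarded measurements would need to carry substantial independent information. Areas, perimeters, lengths and widths of one silhouette mostly repeat overall size and a few aspects of shape. Twelve predictors would leave fewer than five carcasses per coefficient, so much of their better fit would be noise. I expect five to predict about as well, and possibly better.

I also consider optimism from selection. Choosing variables on all 55 carcasses and cross-validating only the final equation could make a small gain over weighing look real. Keeping the selection inside the folds deals with that.

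I would therefore run the job as planned, repeating the stepwise selection, trimming and refitting within each training fold, then fitting the final equations to all the carcasses. For each cut and for lean, I would report held-out error in grams and as a percentage of the mean, with R² and a carcass-weight-only baseline. I expect carcass weight to dominate when included, images to add modestly, and areas and widths to stand in for weight when it is omitted. Large, well-defined cuts such as the leg should be predicted best. I would read good results as useful prediction of weights in similar light lambs, without assuming equally good prediction of percentage yields or treating the particular five measurements as uniquely important.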